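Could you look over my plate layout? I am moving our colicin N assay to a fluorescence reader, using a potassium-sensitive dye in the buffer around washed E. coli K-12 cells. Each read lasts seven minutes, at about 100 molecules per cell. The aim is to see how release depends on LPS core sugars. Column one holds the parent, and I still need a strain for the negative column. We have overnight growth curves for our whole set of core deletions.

The natural first move is to pick a strain that the growth curves show to be protected, such as ΔgalU. That could fill your negative column with cells responding almost like the parent. GalU only makes the precursor UDP-glucose, and a little residual receptor is probably enough at this dose. ΔwaaG, which lacks the glucose transferase itself, looks similarly protected by growth but gives no early efflux. Growth can also hide a real defect, as it does for ΔwaaQ.

Put ΔwaaF, blocked earlier in the backbone, in the negative column, with ΔwaaG beside it. Treat ΔgalU and ΔwaaQ as test strains.

Then run a qualifying plate with treated and untreated wells for every strain, in low-salt buffer. Convert fluorescence to potassium using standards, zero at addition, subtract untreated drift, and divide initial slopes by the parent's. Repeat with three independent cultures, and keep only negatives that match their untreated wells. This check matters because your dye and plate format may behave differently from a stirred cell suspension.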